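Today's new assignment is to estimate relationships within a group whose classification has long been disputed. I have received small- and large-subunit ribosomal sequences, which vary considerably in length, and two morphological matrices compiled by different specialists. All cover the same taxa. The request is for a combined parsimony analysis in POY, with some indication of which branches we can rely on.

The usual first move would be to chop the genes at conserved motifs and let POY align everything. But each specialist's matrix could then pull the nucleotides toward its own preferred tree, even at equal costs. The sequences might appear to endorse whichever morphology I supplied.

I should remove that freedom wherever structure justifies it. I will align to secondary-structure models within groups and then between them, using compensatory substitutions to verify pairings. Confident regions become prealigned data, with their gaps kept as a fifth state. Each ambiguous region becomes an individual unaligned fragment, with variable stem tips and their loops kept together because bases can pass between them. Alternative structures and insertions in different helices must never share a fragment.

Using equal costs and a morphological weight of one, I will try both matrices with and without these constraints, and compare them with a sequence-only tree. Strong molecular clades that vanish as the alignment shifts would worry me. This check matters because the approach has had little testing, and stability does not prove correctness. I will report Bremer support, noting that it leaves out alignment uncertainty.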